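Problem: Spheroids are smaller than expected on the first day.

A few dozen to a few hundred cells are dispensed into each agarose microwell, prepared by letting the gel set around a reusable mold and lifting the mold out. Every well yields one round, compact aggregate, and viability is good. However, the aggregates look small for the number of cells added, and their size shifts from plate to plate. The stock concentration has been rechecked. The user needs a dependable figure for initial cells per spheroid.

The telling detail is that a solid mold was lifted out of set gel. This can leave ragged walls that hold cells mechanically, although agarose itself is non-adhesive. Anywhere from a tenth to half of the cells may lodge there, and most will still be there days later. The others compact normally, so a good shape does not show that all of them arrived.

To diagnose the problem, proceed as follows.

1. Keep the suspension stirred and count about ten trial dispenses to establish the mean delivery, D.
2. At your chosen start time, focus through the entire depth of several wells from every casting batch. Count the cells outside the aggregate, S. This is the decisive check, and it is easier with fluorescent cells in spare wells.
3. Calculate the initial number as D − S and the collected fraction as (D − S)/D.
4. Confirm the answer by counting nuclei in a few young aggregates, before much division.
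5. Record the seeded and measured numbers separately, along with the standard deviation, number of wells and time.

If S is essentially zero, use D. If you cannot measure S, quote cells seeded and say that incorporation was not determined. The loss range above is poorly established and must not serve as a correction factor.

For heavy or inconsistent losses, expect little from waiting, polishing or coating the mold. Consider forming the cavity with air. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate, and center a flat-tipped needle of 260 µm bore 3 mm above it. Blow filtered 25 °C air at about 10 L/min for 30 seconds. If no proper cavity forms, increase the flow or move closer. If the liquid oscillates, back off. Finally, image a test seeding. Cells should reach the bottom within minutes, and stragglers suggest surface defects.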